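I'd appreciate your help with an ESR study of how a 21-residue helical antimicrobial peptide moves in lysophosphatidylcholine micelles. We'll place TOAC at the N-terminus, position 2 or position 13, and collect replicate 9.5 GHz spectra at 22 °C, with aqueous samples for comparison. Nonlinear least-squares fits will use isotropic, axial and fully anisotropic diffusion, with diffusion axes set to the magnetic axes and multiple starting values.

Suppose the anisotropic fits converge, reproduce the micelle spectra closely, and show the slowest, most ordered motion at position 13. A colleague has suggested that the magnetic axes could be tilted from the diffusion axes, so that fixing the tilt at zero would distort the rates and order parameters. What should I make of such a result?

I would accept that position 13 is the most restricted of the three sites, consistent with a stable helical segment associated with the micelle and a more mobile N-terminus. Fixing the tilt at zero is a reasonable approximation for that conclusion.

For tilt to overturn it, the misalignment would have to be large and differ between sites enough to make a mobile label look immobilised. TOAC's ring is built into the backbone, and in a helix its magnetic z axis lies fairly near the helix axis, within roughly 20°. Spectra at 9.5 GHz are only modestly sensitive to an offset of that size. The broader lines and wider outer splitting that mark slow, ordered motion are also features of the raw spectra, whichever axes you choose, and your close fits leave little misfit for extra angles to explain.

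A good fit does not prove that the tilt is exactly zero, and a small one could shift individual diffusion components and order parameters somewhat. Report the values with the axis convention stated, and keep the ranking.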